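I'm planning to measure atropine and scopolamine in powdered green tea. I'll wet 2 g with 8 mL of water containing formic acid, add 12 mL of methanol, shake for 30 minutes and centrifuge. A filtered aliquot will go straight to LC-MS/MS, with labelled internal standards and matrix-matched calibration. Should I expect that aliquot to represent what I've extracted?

Wetting tea under acidic conditions and then sampling only some of the liquid resembles a known trap. If a procedure divides the sample into unlike fractions, the target can collect in the one you abandon. In citrate-buffered QuEChERS, added water markedly reduces these alkaloids' peaks, probably because their protonated forms remain in the aqueous layer beneath the acetonitrile.

That kind of loss requires two liquid layers, and you will have one. Methanol and water mix completely, and nothing in your recipe separates them. The alkaloids will certainly be protonated, but here that helps them dissolve in the very liquid you inject. The solution left in the tube has the same composition as the solution you take.

So yes, expect a representative aliquot. Add the acidified water and methanol, shake, spin, filter and quantify as you planned.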